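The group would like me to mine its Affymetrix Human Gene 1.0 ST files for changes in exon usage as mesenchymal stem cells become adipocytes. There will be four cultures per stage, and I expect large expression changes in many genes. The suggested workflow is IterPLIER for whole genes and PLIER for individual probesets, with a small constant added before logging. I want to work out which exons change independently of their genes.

This workflow resembles one that misleads on a related platform. On Human Exon 1.0 ST arrays, IterPLIER genes paired with PLIER exons and an offset of 16 give a splicing index that correlates with gene change at roughly -0.4 to -0.6. Close to 90% of significant exons in rising genes get labeled skipped, and close to 95% in falling genes get labeled included. Gene 1.0 ST has a different design, with fewer probes per exon, so for me this is grounds for a test and not a foregone conclusion.

If the same thing happens here, I could mistake the adipocyte expression program for a splicing program and waste weeks at the bench. These are my steps.

1. I will make RMA my default at both the gene and probeset levels, with no constant added to its log2 values. It takes the skew away on exon arrays, and the next steps will show how it behaves on mine.

2. For each probeset, I will take the adipocyte minus stem cell log2 difference and subtract the same difference for its gene. I will test this index across cultures.

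3. I will correlate the index with gene log2 change over all analyzed probesets. With thousands of points, almost any trend can be significant, so I will read the coefficient itself.

4. I will build a two-by-two table of significant calls, with skipped or included on one axis and gene up or down on the other. Pooled totals could conceal two opposite imbalances.

5. I will reject a list whose correlation is about -0.4 or more negative and whose lopsided counts reverse between rows. I will not try to filter my way out, as that fails on exon arrays.

If the group prefers its own workflow, it must face the same test. I will accept an analysis with a correlation within about 0.1 of zero and reasonably balanced rows, and take its leading exons to RT-PCR in fresh cultures.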